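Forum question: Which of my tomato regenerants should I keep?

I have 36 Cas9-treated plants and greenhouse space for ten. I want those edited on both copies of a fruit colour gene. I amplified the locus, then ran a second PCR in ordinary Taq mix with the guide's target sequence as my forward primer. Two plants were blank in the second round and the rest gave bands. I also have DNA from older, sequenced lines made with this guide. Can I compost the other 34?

Best answer: Keep them for now. Small indels can still amplify at 1.5 mM MgCl₂, making fully edited plants look unedited. Using wild type and your sequenced mutants, including a one-base indel, run both an annealing gradient and a magnesium titration. Annealing at 62–65 °C for 16–30 cycles may be enough, but experiences are mixed, so trust your controls. Try 0.05 mM steps around 0.8–1.0 mM MgCl₂, where a narrow window can silence indels through 40–45 cycles yet reveal roughly 1% wild type. Rescreen where only wild type reliably amplifies, then sequence the blanks.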